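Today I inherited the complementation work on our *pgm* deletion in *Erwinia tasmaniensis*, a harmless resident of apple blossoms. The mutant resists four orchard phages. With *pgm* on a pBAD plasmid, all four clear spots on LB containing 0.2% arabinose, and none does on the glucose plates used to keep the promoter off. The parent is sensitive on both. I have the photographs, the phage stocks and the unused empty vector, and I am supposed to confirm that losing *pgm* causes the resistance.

What catches my eye is that a phosphoglucomutase mutant was compared on two different sugars. Those plates differ in what the cells can feed into their metabolism as well as in *pgm* expression. Arabinose alone could have brought infection back, and the parent, being sensitive anyway, would never show it.

I am tempted to dismiss this because I can draw a bypass for galactose, through the Leloir pathway, but none for arabinose. Yet arabinose can restore infection of a *pgm* mutant by an unknown mechanism. Measuring exopolysaccharide wouldn't reassure me, since plaques can return while the bulk reading stays low. The evidence is qualitative and limited to one background of a related species, so I have to check ours.

First, I'll put the empty vector into the mutant. Then I'll pour lawns of that strain, the complemented mutant and the parent on plain LB and on LB with 0.2% arabinose. All three also go on the glucose plates, because glucose can affect infection too.

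Each phage gets its own tenfold dilution series, as the four may behave differently. Efficiency of plating will be the titer on the test strain divided by the titer on the parent on that same medium.

I'll read the empty-vector mutant on arabinose before anything else. If it stays resistant while the complemented strain plaques, I can credit *pgm*. If it recovers partly, only the gain above it counts. If the two are equally sensitive, I've learned nothing about complementation and will reclone with the native promoter. Plaques on the uninduced construct would also support the gene, probably through leakage, provided the empty vector gives none.

Finally, I'll try the plain mutant on galactose, fructose and sucrose. Rescue there would mean that the resistance depends on the medium, and the deletion would still matter. Today's record will say that susceptibility returned with plasmid and arabinose together, and that arabinose alone remains untested.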